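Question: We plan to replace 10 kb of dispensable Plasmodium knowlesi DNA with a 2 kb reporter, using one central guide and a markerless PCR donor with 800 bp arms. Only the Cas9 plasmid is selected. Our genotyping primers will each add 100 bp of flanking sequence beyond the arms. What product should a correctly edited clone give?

Best answer: Arms so far from the cut invite predictions from other organisms, and a transplanted rule tends to reproduce its source's rates. In P. knowlesi, that can understate editing more than tenfold. Arms 5 kb away still give roughly 14% edited parasites at 400 bp and 55% at 800 bp, which is why longer arms come before a second guide.

But that error can only affect an answer that depends on how often editing happens. You are asking about the structure of a correct clone, which is the same whether such clones are rare or common.

Add up the parts as usual. The 2 kb reporter, 1.6 kb of arms and 0.2 kb of flanks give 3.8 kb, against 11.8 kb for the original locus. Set your extension time for 3.8 kb and genotype normally.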